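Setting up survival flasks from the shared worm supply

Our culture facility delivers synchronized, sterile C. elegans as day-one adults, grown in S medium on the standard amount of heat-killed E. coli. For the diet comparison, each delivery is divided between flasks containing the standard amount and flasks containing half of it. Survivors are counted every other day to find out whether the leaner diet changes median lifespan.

1. Use the half ration as planned. Halving heat-killed food can push growing larvae into dauer arrest, but these worms arrive as adults and are past that decision, so no developmental pilot is needed.
2. Wash the worms in S medium so that leftover food does not alter the rations.
3. Distribute them randomly among replicate flasks at equal density, so that only the food level differs.
4. Maintain both rations and score survival as usual. The curves will show whether the reduction affects adult lifespan.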